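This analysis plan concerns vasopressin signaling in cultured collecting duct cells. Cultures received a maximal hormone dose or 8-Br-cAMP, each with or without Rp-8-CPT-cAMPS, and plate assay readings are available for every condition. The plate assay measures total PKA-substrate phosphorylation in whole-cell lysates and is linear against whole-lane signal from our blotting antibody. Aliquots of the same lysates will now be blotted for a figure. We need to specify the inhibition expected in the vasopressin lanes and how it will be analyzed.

We will use the fractional inhibition from the plate assay as the prediction for the blot. For each culture, it will be calculated as 1 − (stimulated minus basal signal with antagonist)/(stimulated minus basal signal without antagonist).

Carrying a result between assays becomes unsafe when one measures a downstream function, such as water permeability. A function may need so little active PKA that it survives a substantial fall in overall phosphorylation. Our plate assay, however, measures overall phosphorylation itself, in the very lysates to be blotted. No signaling step lies between the two measurements, so neither can have a reserve that the other lacks. The prediction needs no adjustment or additional concentration curves.

Blots will be exposed within their linear range, and whole-lane intensity will be normalized to total protein. We will apply the same formula and report paired plate and blot estimates with confidence intervals, treating independent cultures as replicates. Any disagreement will prompt ordinary checks of loading, transfer and background subtraction.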